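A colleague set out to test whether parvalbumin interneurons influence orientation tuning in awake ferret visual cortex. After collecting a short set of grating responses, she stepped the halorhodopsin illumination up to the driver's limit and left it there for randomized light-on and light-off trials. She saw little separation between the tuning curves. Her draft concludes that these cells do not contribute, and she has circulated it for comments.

The conclusion depends on whether the cortex came through the power steps unchanged. Heavy suppression of interneurons can extinguish sensory responses and leave a circuit bursting long after illumination ends. Randomization offers no protection, because the control trials inherit the same condition.

Her early grating block is therefore the most valuable comparison. She should set its spontaneous rates, burstiness, and visual responses against unlit periods just after calibration and at the session's close. Lasting disruption is an unquantified observation from mouse auditory cortex, and other labs' experience with bright light varies, so she needs to look for it here. The driver setting alone reveals little about silencing strength.

If activity shifted and stayed shifted, the draft should call the question unresolved. In a fresh animal, she should take a baseline, increase brief pulses from dim, and hold the first intensity that clearly lifts spontaneous firing, then repeat those checks.

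If activity was stable and light did raise firing, she can report no detectable tuning change at that degree of suppression, which still does not exclude a role.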